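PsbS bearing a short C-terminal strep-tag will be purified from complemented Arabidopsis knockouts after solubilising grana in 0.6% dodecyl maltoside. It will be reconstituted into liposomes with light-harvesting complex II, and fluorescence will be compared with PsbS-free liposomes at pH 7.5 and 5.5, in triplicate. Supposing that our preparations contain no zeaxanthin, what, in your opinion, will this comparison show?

What we measure here is chlorophyll emission from LHCII, which falls when excitation gains a faster route to heat. If PsbS did nothing, we would still see some quenching from LHCII clustering in the membrane, and perhaps a little more in acid. The two liposome types would then track each other, so our signal is the extra drop with PsbS at pH 5.5.

Could the tag hide that signal? It would have to disrupt folding, pH sensing or contact with LHCII enough to disable most of the protein. A strep-tag is only about eight residues, attached at an exposed end, whereas the key pH-sensing glutamates sit in the lumenal loops. The protein also folds in a real thylakoid, and restored quenching in the complemented plants would directly show that it works. Serious interference is unlikely.

Could something else imitate the signal? Less LHCII in the PsbS vesicles would dim them, and more LHCII per lipid would increase self-quenching. Either would tend to appear at both pH values, however, and matching the loading and using lifetimes or emission per absorbed photon deals with most of this.

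We might also wonder whether the absence of zeaxanthin leaves nothing to see. Zeaxanthin strengthens quenching, but plants unable to make it retain a smaller, rapid, PsbS-dependent component, and our LHCII still carries its lutein. That should limit the size of the effect without abolishing it.

We should therefore most likely see lower fluorescence yield and a shorter average lifetime with PsbS at pH 5.5 than in PsbS-free liposomes at the same pH, with little or a distinctly smaller difference at pH 7.5. The effect should be moderate, below full quenching in a leaf, and would support the conclusion that PsbS and low pH can promote LHCII quenching without zeaxanthin.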